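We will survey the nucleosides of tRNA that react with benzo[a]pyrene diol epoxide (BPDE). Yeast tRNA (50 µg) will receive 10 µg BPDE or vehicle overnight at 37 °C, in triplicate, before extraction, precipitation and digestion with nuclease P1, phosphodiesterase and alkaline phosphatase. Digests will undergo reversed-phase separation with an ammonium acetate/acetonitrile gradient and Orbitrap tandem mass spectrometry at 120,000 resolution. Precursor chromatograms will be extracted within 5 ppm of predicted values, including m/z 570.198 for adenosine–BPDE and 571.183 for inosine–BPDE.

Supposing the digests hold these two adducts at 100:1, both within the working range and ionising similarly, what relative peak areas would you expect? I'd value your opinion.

Consider what an adducted adenosine experiences on its way to your detector. BPDE attaches mainly through its exocyclic N6 amino group, forming a stable linkage. It stays with the tRNA through extraction and precipitation, then spends the digestion among enzymes that can carry traces of adenosine deaminase. Converting just 1% into inosine–BPDE would double your minor peak. However, the bulky adduct is a poor substrate, and hydrolysis at that position would remove the nitrogen together with its BPDE, leaving ordinary inosine. That route should not inflate the adduct signal.

In the spectrometer, roughly a quarter of the adenosine adduct molecules carry one carbon-13, giving a signal about thirty times that of the inosine adduct. That would dominate at unit resolution. Here it falls at m/z 571.202, about 0.019 or 33 ppm above your inosine target. A nominal resolution of 120,000 becomes roughly 70,000 at this mass, giving peaks about 0.008 wide, so the two are separated by more than two widths. The much weaker nitrogen-15 signal, near 571.195, also lies well outside your ±0.003 window. Any chromatographic separation adds further protection.

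I would expect adenosine–BPDE and inosine–BPDE peak areas of about 100:1, summing the isomer peaks for each. Their monoisotopic fractions are almost identical, so no isotope correction is needed.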